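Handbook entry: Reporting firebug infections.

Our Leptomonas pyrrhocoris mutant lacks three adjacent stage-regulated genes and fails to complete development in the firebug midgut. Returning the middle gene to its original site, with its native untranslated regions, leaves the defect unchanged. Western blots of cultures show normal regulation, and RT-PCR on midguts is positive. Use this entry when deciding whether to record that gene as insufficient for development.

1. Infect bugs with wild type, deletion, single-gene and intact-locus lines together, because a rescuing locus shows how much protein is adequate.
2. Immunostain midgut cells when wild type expresses the protein, taking background from the deletion. Protein can be undetectable there despite good blots and RT-PCR.
3. Compare morphologically matched stages, because if cells never reach the expressing stage, missing protein could either cause or follow the arrest.
4. Record "insufficient" only if stage, location and level match the rescuing intact-locus line. Otherwise, record "construct did not rescue; sufficiency unresolved".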